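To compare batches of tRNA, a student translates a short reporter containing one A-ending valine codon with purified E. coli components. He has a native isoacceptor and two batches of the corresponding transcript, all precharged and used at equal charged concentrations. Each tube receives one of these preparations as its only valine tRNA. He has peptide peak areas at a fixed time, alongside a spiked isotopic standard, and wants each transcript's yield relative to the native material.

Peak area scales with peptide amount, so yield equals the standard's amount multiplied by the ratio of product area to standard area.

In a mixture, that yield would sum contributions from all readers, and a native tRNA could capture a weaker transcript's codon despite a mismatch. This is why dividing a codon box favors an all-transcript set.

These tubes each hold a single valine tRNA, so the sum has one term. Simply divide each transcript's yield by the native yield. The ratio answers his question, although it does not predict shares under competition.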